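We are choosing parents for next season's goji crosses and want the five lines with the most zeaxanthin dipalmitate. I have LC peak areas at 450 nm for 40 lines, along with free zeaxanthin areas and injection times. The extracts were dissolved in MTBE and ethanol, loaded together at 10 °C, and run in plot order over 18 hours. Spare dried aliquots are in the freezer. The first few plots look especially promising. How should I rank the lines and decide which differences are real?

Hold off on selecting parents, because your ranking may largely reflect injection order. In a 10 °C tray, this diester can drop by half or more in about six hours, probably by crystallizing despite the MTBE. That would favor your first plots.

Plot both compounds against waiting time. A decline confined to the diester is suspicious, but field position and time are confounded, so you need a rerun. One correction factor would be unsafe because losses probably depend on concentration.

1. Hold the tray at 20 °C. Rely on butylated hydroxytoluene against oxidation, at 0.1–0.2% in any new extractions.
2. Take up the spares immediately before use in one part MTBE, then two parts ethanol, and filter.
3. First follow the strongest extract with hourly injections for 18 hours. Regress area on time and confirm that 100 × slope / intercept, the percentage change per hour, is negligible.
4. Run replicates in random order, in batches no longer than you tested.

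Rank the new means with confidence intervals based on your own replicates, and retest lines near the cutoff.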